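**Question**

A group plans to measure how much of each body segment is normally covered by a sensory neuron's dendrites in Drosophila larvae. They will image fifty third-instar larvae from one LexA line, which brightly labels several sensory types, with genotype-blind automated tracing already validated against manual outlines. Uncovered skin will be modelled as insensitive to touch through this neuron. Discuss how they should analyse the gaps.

**Model answer**

Tracing error is the obvious objection, but the software has been validated.

More importantly, natural structure is being inferred entirely from animals carrying the same labelling machinery. A marker that operates in living cells may alter them without visible sickness, leaving no untouched baseline. In yeast, for example, a tagged fragment used to follow protein aggregates can wipe out a mutation's effect on their size.

The corresponding marker here is the LexA system. In the adult brain, a split-GAL4 line can apparently truncate arbors, for reasons not established. Extending this to larval LexA lines is only a suspicion, but stunted dendrites would create false blind spots in all fifty animals, however bright their labelling.

The analysis should therefore treat these larvae as a test of one line. The group should check whether the other, known sensory types are smaller than in other lines, and remeasure the target using an unrelated driver with a matched reporter and protocol. Natural gaps should persist. Until they are confirmed, coverage should be reported as a possible underestimate and modelled both with and without gaps.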